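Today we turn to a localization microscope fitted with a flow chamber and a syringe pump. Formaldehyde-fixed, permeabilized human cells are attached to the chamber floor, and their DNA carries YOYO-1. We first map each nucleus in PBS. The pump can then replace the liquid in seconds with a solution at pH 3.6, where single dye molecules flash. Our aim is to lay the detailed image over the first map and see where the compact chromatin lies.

The pump is tempting, but leave it switched off for the acid step. Fixation does not protect a nucleus from a sudden fall in pH. Expect it to lose around two fifths of its volume in ten minutes, even in almost pure water, where you would have predicted swelling. Your two images would no longer match, and you would also get high background and rapid bleaching. Nobody has established the mechanism, but the speed of the change appears to matter.

So make the acid inside the chamber. Fill it with freshly prepared PBS containing glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose, and close both ports. An old batch will not do, because it is already acidic. Over three to five hours, gluconic acid brings the pH toward 3.7, which you follow in a second chamber. Begin recording when about a fifth of the fluorescence remains and separate flashes appear.

The size of the shrinkage rests on limited evidence from one cell line, so compare confocal volumes of your own nuclei before and afterward.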